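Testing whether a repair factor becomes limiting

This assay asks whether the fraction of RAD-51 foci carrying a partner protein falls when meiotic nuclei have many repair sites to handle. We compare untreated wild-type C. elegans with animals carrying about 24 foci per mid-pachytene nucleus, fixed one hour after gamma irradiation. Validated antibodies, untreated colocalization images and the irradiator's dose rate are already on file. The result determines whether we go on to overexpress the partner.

1. Estimate the dose as (24 − 5) / 0.7, or about 27 Gy. This step matters most, because each Gy adds only about 0.7 foci. Dividing by the standard 2 breaks per Gy suggests 12 Gy, which would give only about 13 foci. The partner could then seem plentiful simply because it was barely challenged.

2. Run a pilot at 0, 10, 20, 30 and 45 Gy, with at least six gonads each over two biological replicates. Labs report mixed results, so the slope needs checking here.

3. Score only non-apoptotic mid-pachytene nuclei, in deconvolved stacks with 0.2 micrometer steps. Stage affects the count, and dying nuclei stain very heavily.

4. Interpolate to 24 foci and repeat that dose independently, because the comparison depends on reaching the intended load.

5. Prefer 30 Gy or less. From 60 Gy upward, foci lose their usual bias toward chromosome arms, so altered colocalization could reflect location as well as load.

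6. Compare the fraction of foci carrying the partner in treated and untreated animals. Report the load as foci, since the true number of breaks is unknown.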